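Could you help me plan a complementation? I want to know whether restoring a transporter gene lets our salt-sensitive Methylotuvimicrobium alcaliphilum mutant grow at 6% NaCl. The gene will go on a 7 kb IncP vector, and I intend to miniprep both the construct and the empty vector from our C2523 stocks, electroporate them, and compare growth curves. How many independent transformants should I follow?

Follow at least three per plasmid, but move both plasmids into E. coli TOP10F first, or you may have none to follow. In M. alcaliphilum, a plasmid that yields colonies when made in Dam⁺ Dcm⁺ TOP10F yields none when made in Dcm⁻ C2523 or in Dam⁻ Dcm⁻ GM272. Even good preparations give only tens of colonies per microgram, and an empty plate could be mistaken for a toxic insert.

Wash the mutant in autoclaved Milli-Q water, pulse with 1 µg of DNA at 1.8 kV in a 1 mm cuvette, and recover for 12 hours at a salinity it tolerates. Plate everything on selective medium.

Your construct and mutant may have their own preference, so include the C2523 preparation alongside the TOP10F one, at 1 µg each, on three occasions, with a no-DNA control. Use whichever source wins consistently for both plasmids.

Then grow verified complemented clones, empty-vector clones and the wild type at permissive salinity and at 6% NaCl. Start the TOP10F cultures this week.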